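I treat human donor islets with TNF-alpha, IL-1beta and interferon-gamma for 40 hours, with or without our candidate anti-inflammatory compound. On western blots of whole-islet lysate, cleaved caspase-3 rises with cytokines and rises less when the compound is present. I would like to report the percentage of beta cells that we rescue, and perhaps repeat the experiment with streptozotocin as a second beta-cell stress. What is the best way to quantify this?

Your blot cannot give that number, because it combines every cell type. In mouse islets, expect this mix to kill approaching half the cells, with losses among beta and non-beta cells alike. Streptozotocin does not guarantee specificity either, despite its GLUT2 route. A 16-hour exposure is selective at about 1 mM in intact mouse islets, yet almost universally lethal at 1.5 mM. These figures have limited support and do not establish human doses, so titrate each stress on your material.

For each donor, run vehicle, stress alone and stress plus compound. Collect floating cells along with the trypsin-dispersed islets. Label with a fixable dead-cell dye that exceeds the autofluorescence, then stain for C-peptide. By flow cytometry, remove debris and tally viable beta, viable non-beta and dead cells, leaving the last group untyped.

Each type's survival is its viable share of all cells, dead included, divided by that share in vehicle. Verify equal recovery with beads. Report both survivals with and without compound, and call the injury selective only if non-beta survival stays around one.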